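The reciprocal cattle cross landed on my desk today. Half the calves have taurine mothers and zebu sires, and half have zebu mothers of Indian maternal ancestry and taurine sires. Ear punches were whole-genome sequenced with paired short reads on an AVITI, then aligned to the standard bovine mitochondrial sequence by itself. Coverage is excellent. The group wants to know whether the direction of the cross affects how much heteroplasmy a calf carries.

Cross direction also determines maternal lineage, and the standard reference is taurine. I should therefore expect calves of zebu mothers to look more heteroplasmic even if the biology is identical. Excellent coverage, mapping quality above 30 and a 15% minor allele cutoff would not rule that out.

So the existing alignments serve only to place the calves on a coding-region tree. Next I need a complete, clean sequence near the base of each lineage, one taurine and one zebu. Every calf gets mapped to each separately, under the same settings. Within each lineage, a paired rank test on mixed and missing coding sites will tell me whether the foreign reference makes things worse. That check is worth having, because the evidence for this effect is narrow and may not transfer fully to our pipeline.

The comparison of crosses then uses each calf's own-lineage alignment. Outlier removal waits until that point, and I will show results both ways. Even then, some calls may come from nuclear mitochondrial copies or contamination.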